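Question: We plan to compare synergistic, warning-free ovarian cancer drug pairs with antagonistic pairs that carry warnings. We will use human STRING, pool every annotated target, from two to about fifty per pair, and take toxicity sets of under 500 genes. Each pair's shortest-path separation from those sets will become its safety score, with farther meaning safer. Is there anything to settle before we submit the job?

Best answer: Yes. Your pairs bring very unequal target lists to the calculation. Whenever a readout responds to a background property, samples rich in that property look rich in the thing being sought. Biochemists, for example, detect binding by a fluorescent probe's slower tumbling, yet DNA and RNA in a cell extract raise the reading with no target present, probably by thickening the solution.

Many targets, or very central ones, may likewise give proximity with no special link to harm. This hasn't been established as the reason, but synergistic, warning-free pairs do tend to be closer to disease genes and toxicity genes alike. Your score is liable to call the flagged group safer.

Drop distance as a safety measure and ask which genes the targets preferentially reach. On edges scoring above 400, iterate a random walk with restart probability 0.5 to convergence. Remove the seeds, sort the probabilities, and keep genes above the elbow. Run positive-tailed preranked enrichment, then compare the groups' normalized scores by rank-sum tests in both directions. Disease enrichment should be higher in your synergistic group, and general toxicity and liver injury in the flagged group. Cardiotoxicity and neurotoxicity can stay inverted, so report them separately and check their overlap with ovarian cancer genes.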